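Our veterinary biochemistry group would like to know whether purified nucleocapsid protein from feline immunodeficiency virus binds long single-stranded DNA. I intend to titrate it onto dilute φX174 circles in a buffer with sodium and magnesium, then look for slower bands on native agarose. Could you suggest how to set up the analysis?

A complex's position reflects both added protein and coil size. HIV-1 NCp7 shrinks M13 circles enough to speed them up, so although your pair may differ, look on both sides of free DNA.

Titrate through one protein per 8–10 nucleotides, treating half of every sample, control included, with SDS and proteinase K. A fast band that returns to the free position is a shift, though claiming compaction requires light scattering. If it stays fast, investigate degradation or refolding. Given only smears, dilute both partners; given no movement, test binding another way. If bands only slow, score retardation.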